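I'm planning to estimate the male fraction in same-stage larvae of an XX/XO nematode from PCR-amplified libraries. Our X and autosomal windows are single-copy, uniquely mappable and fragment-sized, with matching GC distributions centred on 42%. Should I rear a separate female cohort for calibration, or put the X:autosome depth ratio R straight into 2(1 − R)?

Comparing two targets can mislead when one is harder to recover. Malaria probes, for instance, can miss one species in tissue and so exaggerate another's share. In amplified libraries of the very AT-rich *Strongyloides ratti*, females can read about 0.68 and pass for mostly males, probably because their X is lower in GC. Findings vary among labs, so such genomes need a female baseline check.

That explanation requires a difference in composition between the sequences compared. Your windows match across their GC distributions, so any GC preference affects both sides equally and cancels. Skip the extra cohort and use 2(1 − R).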